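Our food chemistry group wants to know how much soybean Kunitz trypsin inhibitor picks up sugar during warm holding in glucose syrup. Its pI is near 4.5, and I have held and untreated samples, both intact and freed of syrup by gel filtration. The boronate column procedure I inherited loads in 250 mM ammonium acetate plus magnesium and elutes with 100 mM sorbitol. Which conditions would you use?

Switch to 100 mM ammonium acetate at pH 8.6, without magnesium, and raise the eluting sorbitol to 400 mM. Your inherited loading buffer can retain unglycated acidic protein, exaggerating glycation, while weak elution can hide some of what bound. Using both samples, adjust the acetate downward to minimize untreated binding, stopping before repeat injections become erratic. Confirm that extra sorbitol releases nothing further. Most glycated inhibitor should still be caught, but support comes from a single different protein, so measure intact masses in both fractions. Restore salt only if substantial glycated inhibitor escapes.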